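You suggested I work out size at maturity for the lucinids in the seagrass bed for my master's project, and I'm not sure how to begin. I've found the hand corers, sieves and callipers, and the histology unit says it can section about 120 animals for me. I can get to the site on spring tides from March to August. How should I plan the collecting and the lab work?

Aim to estimate the shell length at which half the animals are mature, called L50. That needs a good spread of sizes collected while gonads are developed, because resting adults can look immature. I would spend about 30 histology slots finding that season and 90 on the main sample.

Sort out permits and book the histology now, then use March as a pilot. Take 15 to 20 cores to 30 or 40 cm, and dig a few deeper, since large lucinids can live well below the roots. Sieve on 1 mm mesh, checking some on 0.5 mm, and replace the turf. Measure every clam and confirm that you have only one species.

Return monthly and section about five large animals each time. Examine fresh gonad smears from a few others too, so that slow slides cannot make you miss the peak. As soon as most have well developed eggs or active sperm, collect the main sample across six to eight size classes, including the very smallest. Section 60 first, then use the last 30 at the sizes where immature and mature animals overlap. Fix spares of all sizes on every trip, so you can choose the best month afterwards.

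Within a day of collection, number each animal, record length, height and width, and cut the adductors. Fix in ten volumes of 10% buffered formalin for 24 to 48 hours, working in a fume hood, then transfer to 70% ethanol. Keep the shells as vouchers, and photograph tiny animals before they are decalcified whole. Ask for 5 to 7 micrometre sections at three levels through the visceral mass, stained with haematoxylin and eosin.

Score slides without knowing shell size, using written criteria and counting spent animals as mature. Fit a logistic regression of maturity on length and report L50 with a bootstrap confidence interval, pooling the sexes. If too few ripen by August, report the smallest mature size and the monthly stages instead.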